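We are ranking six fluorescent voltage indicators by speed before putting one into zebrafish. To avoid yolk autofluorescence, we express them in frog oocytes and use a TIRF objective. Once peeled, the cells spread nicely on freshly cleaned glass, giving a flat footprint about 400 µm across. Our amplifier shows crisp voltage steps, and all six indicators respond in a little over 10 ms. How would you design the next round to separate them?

That broad, flat footprint on clean glass suggests that the membrane has sealed down. Current must then travel sideways through a very narrow gap to charge the area you image. The delay is approximately ρCa²/(6h). With resistivity ρ = 0.8 Ω·m, capacitance C = 0.01 F/m², radius a = 200 µm and an assumed gap h = 5 nm, it comes to about 10 ms. All your indicators could be reporting that delay, and more averaging would not separate them.

Put a saline-swollen polymer between cell and glass, keeping the membrane inside the evanescent field. Dissolve polyethylenimine averaging 750 kDa at about 8.6 mg/mL in your saline at pH 7.4. Leave it on cleaned coverslips for 30 minutes, flush well and add the oocyte without draining the chamber. A polycation may sound like glue, but this one acts as a spacer. A blocking protein would give little clearance.

Next, time the footprint's response with di-8-ANEPPS, with and without coating, and rank only indicators several times slower than the coated response. Control below a millisecond has not been demonstrated, so compare your quickest candidates under cut-open clamp.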